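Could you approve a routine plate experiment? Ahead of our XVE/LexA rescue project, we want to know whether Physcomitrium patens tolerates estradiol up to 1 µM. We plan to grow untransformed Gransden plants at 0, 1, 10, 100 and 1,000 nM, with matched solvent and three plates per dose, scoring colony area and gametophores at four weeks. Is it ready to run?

Tenfold spacing makes me pause, because any biological response that unfolds over a narrow interval can pass unseen between two treatments. That is a real hazard in XVE rescue of moss. For unknown reasons, a knockout can go from barely polarized to almost normal below 1 nM, so a series like yours would merge all the intermediate states. Such work needs close steps from 0.02 to 1 nM, scored by phenotype, and a 1 µM plate for less responsive lines.

That behaviour, however, requires an XVE protein converting the dose into expression of a missing gene. Your plants are untransformed, so they have neither the switch nor anything to rescue. You are asking about tolerance, and your series reaches the highest concentration that you intend to use. Run the five treatments as written, comparing each with the solvent control.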